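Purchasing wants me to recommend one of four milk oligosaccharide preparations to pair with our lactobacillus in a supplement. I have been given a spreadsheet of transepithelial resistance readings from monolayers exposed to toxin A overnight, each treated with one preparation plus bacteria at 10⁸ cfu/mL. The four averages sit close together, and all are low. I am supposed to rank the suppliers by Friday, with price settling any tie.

Most people would call this a tie and buy the cheapest. But above 10⁷ cfu/mL even an effective pairing can stop protecting, so these readings cannot support a ranking. Normal resistance in toxin-free wells would not reassure me, because overdosing can stay invisible without the challenge.

I'll ask for time to rerun around 10⁵ cfu/mL, covering 10³ to 10⁸ in tenfold steps. Each density of washed bacteria gets tested alone and with each preparation, two hours before toxin. I also need challenged wells with each preparation alone, with nothing added, and with 20% MRS broth.

After dividing final resistance by baseline to get R, I'll score protection as 100 × (R − R_toxin)/(R_MRS − R_toxin). Subtracting the bacteria-only and preparation-only scores gives the synergy. Suppliers will be compared on their peak synergy and the total protection there, with no penalty for reaching pH 5.

The low optimum is established for very few pairings, and some oligosaccharides may never help. I'll reproduce the leading peak before recommending a contract.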